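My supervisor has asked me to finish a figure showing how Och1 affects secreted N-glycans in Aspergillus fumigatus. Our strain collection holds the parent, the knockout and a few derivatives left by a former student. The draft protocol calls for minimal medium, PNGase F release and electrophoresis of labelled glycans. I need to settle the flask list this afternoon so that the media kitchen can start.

The wild type makes detectable Och1-dependent glycans in Sabouraud broth, but not in minimal medium. Following the draft would give me a clean background and probably two matching traces. Changing the flask list matters more than anything I do at the instrument.

I'll order both media. For a litre of Sabouraud, I need 40 g glucose, 5 g pancreatic casein digest and 5 g peptone, at pH 5.6. That recipe avoids yeast extract and its mannoproteins. Any remaining background should show in an uninoculated flask and in the knockout, provided I fill everything from the same bottle.

I'll check the derivatives for a knockout complemented under *gpdA*. Constitutive expression yields these glycans even in minimal medium, so it is my positive control, though I mustn't treat its levels as natural. Three strains and a blank in two media make eight flasks per replicate, incubated for three days at 37 °C.

I'll release glycans from all the secreted protein, since an unchanged gel band from one enzyme would settle nothing. Standards from Man5GlcNAc2 through Man9GlcNAc2 will orient me. The main peaks should be those cores, mostly bearing one galactofuranose, and I'll search for additional ones, continuing far beyond Man9.

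To earn a label in my figure, a peak must be in the parent, be missing from both knockout and blank, and reappear with complementation. Migration won't prove an outer chain, so I'll save material for mass spectrometry and mannosidase digestion.

If only the *gpdA* strain stands out, I have a functional enzyme that probably wasn't induced, and I'll try other media. If nothing stands out, I'll test expression and think about redundant enzymes.

Nobody has pinned down the inducing ingredient, and the evidence covers just one background and two media, without quantified abundances. The incubation isn't optimised either. I'll run one set with our strains before committing to replicates.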